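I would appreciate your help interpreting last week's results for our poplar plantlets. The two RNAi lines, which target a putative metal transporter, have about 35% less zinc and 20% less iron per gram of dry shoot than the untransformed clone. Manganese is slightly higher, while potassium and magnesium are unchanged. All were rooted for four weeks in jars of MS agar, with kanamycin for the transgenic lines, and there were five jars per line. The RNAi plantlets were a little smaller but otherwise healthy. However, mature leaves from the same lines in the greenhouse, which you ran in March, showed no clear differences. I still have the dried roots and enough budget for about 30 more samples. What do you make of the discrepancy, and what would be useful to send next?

My first suspect is the kanamycin, because only the RNAi lines received it. Even resistant plants can root and grow less well under selection, which could alter their metal content. That would fit their smaller size, the agreement between lines and the absence of a greenhouse difference. Unchanged potassium and magnesium argue against general root failure, but do not exclude an effect on trace metals.

The next possibility is a real phenotype that depends on conditions. Metal availability in EDTA-containing MS is very different from that in compost, and mature leaves can hide differences present in young shoots. Silencing may also be weaker in the greenhouse, which RT-qPCR on plants from both settings would reveal.

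I would spend the budget on shoots from a fresh experiment. Grow the untransformed clone and both RNAi lines without kanamycin, plus both RNAi lines with it, using five jars each. That makes 25 samples. Use the last five for an empty-vector or unrelated resistant line on kanamycin, if you have one. Give all the source shoots a passage without antibiotic first, as established lines should not need continuous selection. Then use matched cuttings and one medium batch, harvest at four weeks, and pool shoots within each jar. Record rooting dates and dry weights, and freeze some tissue for RNA.

If the difference appears only with kanamycin, selection is responsible, and the resistant control will show whether it acts independently of the knockdown. If it persists in both lines without kanamycin, you have good evidence for a transporter effect, and I would next test young leaves from hydroponic plants at low and adequate zinc.

Keep the dried roots for now. They share the same confounding, and surface metals and adhering agar will make their iron especially hard to interpret. At the new harvest, wash roots for ten minutes in cold 5 mM EDTA, rinse well and dry them, ready to test for root retention if the shoot result holds.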